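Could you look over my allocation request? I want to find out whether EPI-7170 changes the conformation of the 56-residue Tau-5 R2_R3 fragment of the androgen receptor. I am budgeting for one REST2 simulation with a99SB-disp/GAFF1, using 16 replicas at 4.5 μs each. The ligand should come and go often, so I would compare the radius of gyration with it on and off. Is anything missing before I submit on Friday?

Yes, you need a run without ligand. In this system, unbound frames are about 1 Å more expanded than a separate apo simulation, so your comparison would suggest compaction that disappears against apo. Don't stop at that flat mean, either: EPI-7170 raises the compact helical population, by something like 20 percentage points. Plot free energy against radius of gyration and helicity, and compare that population in bound and apo frames with blocking errors. On Friday, request a second set of 16 replicas at 4.5 μs each, with the same protocol and the protein alone.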